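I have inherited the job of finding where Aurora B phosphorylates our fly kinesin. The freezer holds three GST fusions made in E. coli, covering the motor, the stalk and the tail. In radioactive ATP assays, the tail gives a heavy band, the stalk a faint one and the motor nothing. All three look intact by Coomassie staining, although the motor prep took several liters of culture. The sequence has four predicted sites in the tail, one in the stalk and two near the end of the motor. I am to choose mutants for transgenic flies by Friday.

A list containing only tail mutants would count the motor as unphosphorylated, and this gel cannot establish that. Bacterial fragments favor soluble, flexible regions. A motor that misfolds or aggregates can hide its sites and give no signal, even though a shorter piece of it labels efficiently. The intact band says nothing about folding, and the low yield makes me wary. I don't know how often this happens, so I will test it here.

1. I will align orthologs and mark the conservation of all seven sites before choosing any boundaries.
2. Around the motor pair, I will order a fragment of about 200 residues and a nested one of about 120. I can cut into the domain, preferably in loops, keeping flanking residues around each site. This step matters most.
3. I will record each construct's solubility and assay it with Aurora B plus INCENP, alongside kinase-dead, GST-only and no-substrate controls.
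4. I will subtract background and divide by moles of substrate. A region advances if any fragment covering it shows reproducible, kinase-dependent labeling.
5. If both motor pieces are blank, I will shorten them or shift their ends. Only when short, soluble versions fail will I provisionally drop the region.
6. Conserved sites from every positive region go into mutagenesis. The tail's brightness shows that it is a good substrate in a tube, which gives me no reason to rank a conserved motor site lower.
7. Truncation can expose buried residues, so I will confirm sites by alanine substitution or mass spectrometry and look for them in native kinesin.
8. I will test alanine and glutamate versions for rescue of the null. If both fail, either a need for phosphorylation cycling or structural damage could explain it.

On Friday, the motor sites stay on the list, marked as unresolved.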